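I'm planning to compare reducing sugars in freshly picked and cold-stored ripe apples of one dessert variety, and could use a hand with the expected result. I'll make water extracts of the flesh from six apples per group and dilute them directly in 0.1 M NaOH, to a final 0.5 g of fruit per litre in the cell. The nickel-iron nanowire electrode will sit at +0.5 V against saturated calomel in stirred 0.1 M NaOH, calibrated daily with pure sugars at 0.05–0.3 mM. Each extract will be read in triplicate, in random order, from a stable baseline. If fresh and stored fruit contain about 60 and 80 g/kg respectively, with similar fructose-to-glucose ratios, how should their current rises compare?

The stored apples should give current rises about one-third larger. At 0.5 g of fruit per litre, 60 and 80 g/kg become 30 and 40 mg/L, or about 0.17 and 0.22 mM hexose. Both lie within your calibration range, and similar fructose-to-glucose ratios mean a similar response per mole.

Ascorbate and phenolics can also oxidise at this potential, but apple flesh contains too little to matter. Roughly 0.05–0.1 g/kg of ascorbic acid gives at most about 0.3 µM in the cell, and phenolics add perhaps a few micromolar, against a sugar difference of about 55 µM. Even losing both entirely during storage would barely move the comparison. Fruit acids, mainly malic, amount to roughly 20 µM and respond weakly, and neither they nor the fruit's salts will appreciably change the pH or conductivity of 0.1 M NaOH.

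Average the triplicates for each apple and compare the six values per group, expecting a stored-to-fresh ratio near 1.3.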